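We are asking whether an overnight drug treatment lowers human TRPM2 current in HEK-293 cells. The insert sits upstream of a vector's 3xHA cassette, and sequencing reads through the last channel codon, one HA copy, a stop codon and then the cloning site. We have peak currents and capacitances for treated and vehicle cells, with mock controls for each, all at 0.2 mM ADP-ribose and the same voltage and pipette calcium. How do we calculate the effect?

Whole-cell channel current is I = N × Po × i, where N counts surface channels, Po is their open probability and i is the current through one open channel.

A tag can distort this before any drug is added. When human TRPM2 is translated with three C-terminal HA copies, it reaches the surface but its ADP-ribose currents fall sharply and its H2O2 response nearly vanishes. Here translation stops directly after one copy, the arrangement that largely restores function. The vector's repeats never enter the protein, so the ordinary calculation applies.

At a given channel density, N grows with membrane area, and so does capacitance C. Dividing therefore removes the effect of cell size, giving J = peak current / C in pA/pF. Background currents add to the channel's current, so subtract the corresponding mock mean from each group:

Fraction remaining = (mean J of treated cells − mean J of treated mocks) / (mean J of vehicle cells − mean J of vehicle mocks).

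Calculate this for each independent transfection and report the average with a confidence interval. A value below one indicates reduced current.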